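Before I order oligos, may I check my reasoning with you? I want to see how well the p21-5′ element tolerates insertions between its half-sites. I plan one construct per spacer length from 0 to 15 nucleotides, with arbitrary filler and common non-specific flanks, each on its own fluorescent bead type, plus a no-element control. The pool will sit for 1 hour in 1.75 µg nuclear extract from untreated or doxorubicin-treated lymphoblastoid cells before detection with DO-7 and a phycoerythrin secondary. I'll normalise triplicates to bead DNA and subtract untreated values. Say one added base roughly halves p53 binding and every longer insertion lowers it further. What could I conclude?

p53 binds as a pair of dimers, one on each half-site, and their cooperation depends on close alignment. One inserted base adds about 3.4 Å and 35° of rotation, so a substantial immediate loss makes structural sense.

Each length has only one filler, so sequence could be mistaken for distance. Filler can alter flexibility or accidentally create a partial site, shifting an individual point. To explain the whole result, however, unrelated fillers would have to become steadily more inhibitory in order of length, which is very unlikely with both half-sites intact. The exact size of the one-base drop is more open to this influence than the trend is.

Doxorubicin raises p53 abundance, so subtracting untreated values will leave some non-specific binding. The no-element bead measures that floor, which matters mainly for the weakest constructs.

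The result would show that, in this extract assay, the p21-5′ element strongly prefers adjoining half-sites: one base costs about half the induced binding signal, and longer insertions cost more, with no recovery near a full helical turn. Only values above the no-element control count as residual specific binding, and these may reflect single half-sites. The design is reasonable to order once the fillers and junctions have been checked for accidental CWWG cores.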